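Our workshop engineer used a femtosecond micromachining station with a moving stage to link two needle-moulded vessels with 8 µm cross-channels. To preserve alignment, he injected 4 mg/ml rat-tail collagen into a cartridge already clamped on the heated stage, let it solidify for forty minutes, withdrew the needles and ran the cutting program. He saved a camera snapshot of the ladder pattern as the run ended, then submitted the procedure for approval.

The procedure needs a pause of about 24 hours between gelation and cutting, with the cartridge kept hydrated and realigned afterwards. Whichever machine generates the bubbles, forty-minute-old collagen is likely to close behind them, and his snapshot cannot distinguish temporary gas from lasting channels. Approval should depend on 0.5 µm beads crossing between the vessels after all bubbles have vanished. A day suits this collagen, though the evidence is qualitative. Any shorter pause should first pass the same bead check across cartridges of different ages.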